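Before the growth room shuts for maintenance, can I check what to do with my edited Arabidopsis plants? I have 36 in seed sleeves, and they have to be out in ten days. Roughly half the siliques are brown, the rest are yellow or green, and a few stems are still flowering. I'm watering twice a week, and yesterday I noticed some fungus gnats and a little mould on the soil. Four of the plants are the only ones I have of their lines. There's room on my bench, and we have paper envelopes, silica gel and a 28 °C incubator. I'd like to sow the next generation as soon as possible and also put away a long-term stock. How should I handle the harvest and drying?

Ten days is enough, as the brown siliques already hold mature seed. Stop watering now and empty the trays, which will speed ripening and discourage the gnats and mould. Snip off the flowering tips, since those flowers won't make ripe seed in time. Today, tap some seed from each of the four irreplaceable plants into labelled envelopes as insurance.

On day eight or nine, cut the stems well above the soil and put each plant, still sleeved, into its own paper bag. Dry them on your bench for one to two weeks, then thresh and sieve, cleaning between lines. If any of the four has yielded little, move it to the bench in its pot to finish. I'd skip the incubator, as room temperature is sufficient.

For the quickest sowing, collect ripe seed from the other plants now too, and dry it over silica gel for a week. Surface sterilise, sow, and stratify at 4 °C in the dark for four days. Fresh seed can be dormant, so if germination is patchy, resow with a week's stratification.

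For the long-term stock, dry cleaned seed over silica gel for two weeks, then store it in sealed tubes with desiccant at 4 °C or minus 20 °C. Let tubes warm before opening to avoid condensation.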